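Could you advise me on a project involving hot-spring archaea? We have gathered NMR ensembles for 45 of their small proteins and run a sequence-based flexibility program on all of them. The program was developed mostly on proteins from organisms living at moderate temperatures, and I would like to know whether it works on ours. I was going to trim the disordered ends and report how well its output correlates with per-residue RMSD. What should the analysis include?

Above all, include a simple competitor. Your trimmed proteins still contain loops, which usually vary more than helices and strands, so a program could correlate nicely while knowing nothing else.

Predict secondary structure from each sequence and rank coil above strand above helix. Get your RMSDs from sliding ten-residue superpositions, averaging over the windows that cover each position. For each protein, find Spearman's ρ against RMSD for both the program and this ranking, using average ranks for ties. Subtract the ranking's ρ from the program's, then report both medians, the median difference and a Wilcoxon signed-rank test. Without a significant advantage, you have not shown that it does more than find loops.

To put the scores in perspective, evaluate CABSflex runs from one deposited conformer per protein. Expect only about 0.7, which makes 0.6 very good from sequence. Those guides are not established for thermophiles, so let your own runs set the scale.

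Examine strongly negative proteins for cofactors or disulfides, and confine your claim to ranking ensemble spread, which partly reflects how many restraints were available.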